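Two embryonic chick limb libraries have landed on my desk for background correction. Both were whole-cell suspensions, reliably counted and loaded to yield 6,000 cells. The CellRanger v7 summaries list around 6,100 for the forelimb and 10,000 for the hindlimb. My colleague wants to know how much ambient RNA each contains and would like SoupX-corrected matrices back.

Equal loading shouldn't produce 4,000 extra cells. If those barcodes hold mostly soup, SoupX could overshoot severalfold and subtract real transcripts. I'll look for a second, lower peak in log UMIs. If the hindlimb has one, it gets `--force-cells=7200`, increased as needed until part of that peak shows. I'll then trim at its own trough, sparing anything with distinctive markers, before reclustering for SoupX. A single-peaked forelimb needs no forcing. Since the 20% allowance rests on slim evidence, I'll vary it and see whether the estimate moves.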